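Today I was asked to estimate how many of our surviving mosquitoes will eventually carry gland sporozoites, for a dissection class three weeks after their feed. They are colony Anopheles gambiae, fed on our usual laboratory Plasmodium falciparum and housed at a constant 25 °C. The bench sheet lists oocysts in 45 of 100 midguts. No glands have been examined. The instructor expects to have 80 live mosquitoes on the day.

My first question is whether oocyst prevalence can stand in for eventual gland prevalence. That substitution goes wrong above 28 °C, where many established infections never yield gland sporozoites. At a constant 30 °C it can overstate the answer roughly sevenfold. There may also be losses near the cold limit, although the evidence is weaker.

These cages are at 25 °C. For this laboratory pairing at that temperature, nearly every oocyst-positive mosquito becomes gland-positive, so I can use the ordinary calculation.

1. I calculate oocyst prevalence as positive midguts divided by midguts examined. That gives 45/100, or 45%.

2. I attach a binomial interval. The standard error is the square root of 0.45 × 0.55/100, or about 0.05, so an approximate 95% interval runs from 35% to 55%.

3. I take that as the eventual fraction of survivors with gland sporozoites. There is no reason to discount it or to spend the class's mosquitoes on a daily dissection series.

4. I check the timing. The classic formula, 111/(T − 16) days, approximates median incubation between 24 and 28 °C. Here it gives 111/9, or about 12 days. Only about half of the successful infections will be ready then, but day 21 leaves a comfortable margin for the rest.

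5. I multiply by the expected number alive, which gives 80 × 0.45 = 36 mosquitoes. Uncertainty in prevalence puts that expectation between about 28 and 44, and the actual count will also vary by chance. The instructor's 80 already allows for deaths, so I do not subtract them again.

I will tell the instructor to expect about 36 positive mosquitoes, or a little under one in every two dissected. Giving each student several will improve their chance of seeing sporozoites. The midgut counts are enough for this job, and the class can go ahead on the planned date.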